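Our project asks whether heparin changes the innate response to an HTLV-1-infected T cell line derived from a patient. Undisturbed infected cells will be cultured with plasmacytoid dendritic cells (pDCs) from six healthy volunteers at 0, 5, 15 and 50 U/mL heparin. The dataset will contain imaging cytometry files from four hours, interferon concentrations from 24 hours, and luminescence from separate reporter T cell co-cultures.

**Hypothesis.** We expect heparin to raise conjugate frequency and interferon. Virions within an intact surface matrix are probably protected from competition, and a multivalent polymer may fasten that matrix to pDCs. An inhibition curve capped at the untreated value would conceal this, so estimates will allow either direction.

**Sensing outcomes.** Conjugate frequency will equal image-verified conjugates divided by the sum of conjugates, single pDCs and single infected cells, at a constant input ratio. For this measure and for interferon, we will report treated-to-untreated ratios by volunteer and dose.

**Transmission.** Luminescence will be analysed independently. We anticipate no detectable change, which would not imply that heparin was inactive.

**Controls.** Transwell and supernatant conditions will verify contact dependence. The envelope's receptor-binding domain will show whether inhibition is detectable. We will interpret joint increases as supporting adhesion only if heparin leaves the response to a soluble TLR7 agonist unchanged.

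**Uncertainty.** Prior support is narrow and bridging is unproven. We therefore assume no fold change and will estimate it from our dose series.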